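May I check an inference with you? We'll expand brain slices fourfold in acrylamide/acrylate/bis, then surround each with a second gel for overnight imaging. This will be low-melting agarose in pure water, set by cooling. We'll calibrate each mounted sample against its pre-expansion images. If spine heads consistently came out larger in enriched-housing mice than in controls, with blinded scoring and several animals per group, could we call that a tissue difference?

The first worry is usually shrinkage during mounting, but you will calibrate each sample after it is mounted.

Adding one gel to another also raises the possibility of their bonding. That requires both leftover reactive groups and a new reaction able to incorporate them. In iterative expansion, a second acrylamide polymerization captures vinyl groups left by bis, probably restricting or distorting the next swelling.

Your first gel has those groups, but agarose sets by physical association of existing chains. It supplies neither radicals nor vinyl monomer, so that reaction cannot occur. Mount the samples as planned. With the usual registration checks, and animals as your replicates, a consistent difference would support larger spine heads in the enriched group's tissue.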